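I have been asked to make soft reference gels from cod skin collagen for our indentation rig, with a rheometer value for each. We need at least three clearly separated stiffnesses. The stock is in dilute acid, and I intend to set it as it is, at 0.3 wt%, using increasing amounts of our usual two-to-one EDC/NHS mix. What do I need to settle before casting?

Each modulus will come from a gel shaped by both the EDC dose and the proportion of NHS. With tilapia collagen, NHS:EDC at 0.5 or 1 gives, puzzlingly, a tighter and less regular stiffness range than 0.1, where 22 to 100 mM EDC spans about 150 to 1,500 Pa. Cod might not follow suit, but our usual mix risks bunching my references together. I'll cast triplicates at 0.1 with 22, 50 and 100 mM EDC and choose doses from their moduli, revisiting ratio and collagen concentration if they sit too close.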